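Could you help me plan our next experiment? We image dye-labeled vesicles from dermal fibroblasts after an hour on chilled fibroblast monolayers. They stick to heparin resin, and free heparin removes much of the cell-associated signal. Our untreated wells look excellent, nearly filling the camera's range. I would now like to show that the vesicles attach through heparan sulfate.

Lower your exposure first, because removing heparan sulfate may give you two to three times more binding. The native chains can be a barrier even when heparin, which is more sulfated and less selective, blocks attachment. Your present settings would hide that gain.

1. Use a digested pilot to establish linear detection from 0.1 to 5 times control.
2. Give cells heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C. Run mock and chondroitinase controls, and verify removal by staining.
3. In another arm, digest vesicles at half strength overnight at room temperature. Repurify these and their mocks by size exclusion, confirm removal by ELISA, check brightness, and equalize counts.
4. Bind at 4°C and measure fluorescence per nucleus. Report exp(mean(ln(treated/mock))) over independent pairs, testing the log ratios against zero with a t-test.

Only a decrease supports your proposed attachment role, whereas an increase points to a barrier. Results elsewhere are mixed, so let this experiment decide for your line.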